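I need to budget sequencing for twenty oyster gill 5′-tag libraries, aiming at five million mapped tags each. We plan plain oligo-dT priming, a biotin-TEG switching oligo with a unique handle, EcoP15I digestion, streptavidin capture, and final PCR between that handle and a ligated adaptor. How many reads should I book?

I'm treating every product as a copy of something in the sample, yet reactions can combine their components into new things. Splicing PCRs do it by another mechanism, pairing long and short strands into bands that resemble extra transcripts.

My impostors might come from the primer, perhaps copied to its free end and given the handle by reverse transcriptase. If so, I'd book too few reads for my target.

First I'll order the oligo-dT with 5′ biotin-TEG, matching the switching oligo. That should curb primer-containing products, though support is thin. Poly(A) ends caught on the beads lack the handle and shouldn't amplify exponentially. I'll pilot both primers on one gill RNA, count primer sequence in either orientation before filtering, and book five million divided by the better library's mapped fraction for each sample.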